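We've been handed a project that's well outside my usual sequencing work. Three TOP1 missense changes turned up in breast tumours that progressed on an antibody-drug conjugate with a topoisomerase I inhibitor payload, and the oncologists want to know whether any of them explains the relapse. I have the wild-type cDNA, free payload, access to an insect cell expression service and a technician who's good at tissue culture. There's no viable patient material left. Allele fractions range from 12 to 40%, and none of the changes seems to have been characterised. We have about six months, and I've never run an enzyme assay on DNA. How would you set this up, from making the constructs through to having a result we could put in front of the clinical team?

I'd make cell-based resistance the main test, with purified enzyme as support. First check whether the changes were absent before treatment, and correct allele fractions for purity and copy number.

In month one, order the three variants, wild type, catalytically dead Y723F and a known resistant control such as N722S. Send tagged versions for insect expression and purification straight away.

During months two to four, have your technician express siRNA-resistant versions inducibly in a breast line such as MCF7, then knock down endogenous TOP1. Match expression by western, since less TOP1 itself gives resistance. Run three independent five-day payload curves, roughly 0.01 nM to 1 µM, with paclitaxel as a specificity control. Repeat without knockdown, because the tumours may retain wild type. CRISPR knock-in is more physiological, but slower.

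When the proteins arrive, use a commercial kit to check plasmid relaxation, then measure payload-induced nicking on ethidium gels at about 0.01 to 100 µM with matched enzyme amounts. Practise on bought enzyme first. Compare the plateau (percentage of DNA nicked, minus each enzyme's no-drug value) as well as the half-maximal concentration, which can look normal even when very little enzyme is trapped. An active variant that resists trapping is your strongest mechanistic evidence. If purification fails, measure trapped TOP1 in cells by RADAR slot blot.

Reserve month six for repeats and the conjugate itself, in antigen-positive cells. Report each variant's acquisition, activity, cleavage plateau and potency relative to wild type, and cellular IC50 shift with confidence intervals. Agreement supports a contribution to relapse, though antigen loss or efflux could coexist.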